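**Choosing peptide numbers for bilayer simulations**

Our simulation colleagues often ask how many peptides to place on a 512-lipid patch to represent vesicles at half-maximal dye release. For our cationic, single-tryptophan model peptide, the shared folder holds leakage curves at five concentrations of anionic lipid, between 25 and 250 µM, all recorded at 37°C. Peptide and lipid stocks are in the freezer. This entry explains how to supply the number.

1. Measure binding separately. The slope of equal-leakage dose against lipid gives only apparent loading, even with an excellent fit. Leakage-derived partition coefficients can exceed fluorescence values severalfold, which would overcrowd the patch. Evidence is limited, so never apply a correction factor.
2. Prepare dye-free samples at each half-release peptide concentration P and lipid concentration L, because partitioning can vary non-monotonically with both. Match buffer, temperature and incubation time.
3. Excite at 280 nm, record full spectra while stirring, and subtract vesicle blanks to remove background.
4. Fit a known peptide concentration in buffer with one log-normal band to calibrate free peptide.
5. Fit each sample with two bands, fixing only the free band's position and width. The bound band floats, so it needs no reference.
6. Multiply the reference concentration by the sample-to-reference ratio of free-band amplitudes to obtain free peptide F. Loading is x = (P − F)/L.
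7. Check for a blue-shifted bound band, x between zero and P/L, and no aggregation by dynamic light scattering, to catch unreliable fits.
8. Report 512x with its conditions, because the patch should carry only bound peptide.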